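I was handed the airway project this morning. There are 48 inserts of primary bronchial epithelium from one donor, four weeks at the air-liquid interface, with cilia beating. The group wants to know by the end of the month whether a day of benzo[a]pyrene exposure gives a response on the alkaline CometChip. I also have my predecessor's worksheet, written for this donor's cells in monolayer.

I need hydroxyurea and AraC to hold repair gaps open, but I shouldn't copy the worksheet's 1 mM and 10 µM. Differentiated cultures tolerate less, and damaged vehicle controls would crowd out my signal. I'll center on 0.25 mM and 2.5 µM, given basally for all 24 hours. That figure has little evidence behind it, so I'll pilot 0, 0.125, 0.25, 0.5 and 1 mM hydroxyurea at 100:1 to AraC, with vehicle or 0.57 µg/cm² apical benzo[a]pyrene. I'll keep a nontoxic pair that separates them and leaves controls near 20% tail DNA.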